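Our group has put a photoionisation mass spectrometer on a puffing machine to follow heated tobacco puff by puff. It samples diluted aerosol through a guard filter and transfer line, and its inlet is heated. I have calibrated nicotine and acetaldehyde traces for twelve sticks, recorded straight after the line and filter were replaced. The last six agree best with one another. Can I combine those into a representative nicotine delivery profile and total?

Best answer: Check their timing first, because those six may be the most distorted. Whatever the detector, heated-tobacco deposits upstream can become a growing reservoir for nicotine. It is absorbed during a puff and bleeds out afterwards, lowering the apparent delivery and shifting it towards later puffs. Heating the inlet does not protect a cooler filter, and steady cigarette signals would not settle the matter.

Overlay nicotine and acetaldehyde for every stick. Build your profile from stick one and its immediate successors, ending before nicotine slips further behind acetaldehyde or its area shrinks. For totals, multiply total diluted flow by the time integral of mass concentration above background, including the tail and using a common temperature and pressure. Get further replicates from short series, each on a cleaned line with a new filter.

The evidence for this drift is limited and comes from infrared measurements, so test your own instrument. Air-only puffs should expose any carryover, and cleaning should restore the first profile. Compare totals with pad extracts too, since even a new filter can catch nicotine in droplets.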